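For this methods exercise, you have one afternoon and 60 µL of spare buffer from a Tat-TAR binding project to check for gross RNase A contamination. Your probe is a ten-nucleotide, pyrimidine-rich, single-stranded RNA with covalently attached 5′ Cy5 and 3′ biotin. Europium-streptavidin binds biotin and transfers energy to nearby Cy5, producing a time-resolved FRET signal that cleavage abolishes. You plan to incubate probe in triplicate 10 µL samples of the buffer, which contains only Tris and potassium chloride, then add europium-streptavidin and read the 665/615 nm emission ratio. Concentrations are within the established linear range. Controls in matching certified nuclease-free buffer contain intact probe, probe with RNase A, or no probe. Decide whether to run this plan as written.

Three 10 µL samples use 30 µL, which leaves me half the buffer, so volume is fine. The next question is whether contamination would destroy enough probe in an afternoon. I know that RNase A cuts single-stranded RNA after pyrimidines, needs no metal, and has a catalytic efficiency of roughly ten million per molar per second on good substrates. At 100 pM enzyme, the probe's half-life would be about twelve minutes, and at 1 nM about one minute. Even if the salt slows that tenfold, gross contamination should show within an hour or so.

Will intact probe give a signal? Ten flexible nucleotides span perhaps 3 to 5 nm, and streptavidin adds a few more. That is comparable to the transfer distance for europium and Cy5, and the intact and digested controls will display the actual window. One cut anywhere separates dye from biotin, and at nanomolar concentrations freed dye is typically hundreds of nanometers from a donor, so little transfer should persist.

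I wonder whether streptavidin could shield such a short RNA, but it goes in after the incubation, when the cutting has already happened. Cleaved biotin fragments will compete for its sites, yet cleavage leaves total biotin unchanged, so within the linear range the signal should follow the intact fraction.

Could the buffer fake either result? Tat is very basic and might coat the probe, while EDTA or certain metals might disturb the europium label. But this buffer contains only Tris and potassium chloride, whatever project it came from, and the controls match it. Nuclease in the detection reagent would also hit the intact control, pulling it toward the digested one where I would notice. Another ribonuclease in the sample could give the same loss as RNase A, but that would still correctly mark the buffer as unfit for RNA.

I am confident that this is adequate for a gross contamination check, with a signal matching the intact control counting as a pass. I will run the plan as written.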